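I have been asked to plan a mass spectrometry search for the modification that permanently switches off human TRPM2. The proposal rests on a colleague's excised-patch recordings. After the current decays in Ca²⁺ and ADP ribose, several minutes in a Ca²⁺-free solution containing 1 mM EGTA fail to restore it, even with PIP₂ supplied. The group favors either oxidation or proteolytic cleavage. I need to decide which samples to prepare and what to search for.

The "Ca²⁺-free" solution still contains about 1 nM free Ca²⁺. Inactivated human TRPM2 seems to bind Ca²⁺ so tightly that this could explain the permanence without any covalent change.

Before preparing samples, I will request matched washes on one patch, first with EGTA and then with 10 mM CDTA lacking Mg²⁺ and ADP ribose. That lowers Ca²⁺ to the low picomolar range. If a short agonist pulse evokes current only after CDTA, trapping becomes the leading explanation. The evidence is still qualitative and recovery is partial, so the unrecovered fraction would remain unexplained.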